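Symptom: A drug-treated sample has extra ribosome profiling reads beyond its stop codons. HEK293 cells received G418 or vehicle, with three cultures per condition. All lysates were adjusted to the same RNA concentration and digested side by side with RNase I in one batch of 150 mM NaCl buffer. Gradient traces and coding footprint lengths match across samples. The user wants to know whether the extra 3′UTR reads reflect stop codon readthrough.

Possible cause: Preparation can shift this signal when micrococcal nuclease (MNase) digests differ in salt or strength. In such digests, 3′UTR footprints tolerate salt but are easily digested, so their share tends to be higher at 350 mM than at 100 mM and lower after heavy digestion. Results are mixed between laboratories, so MNase users should check with a split lysate.

These samples, however, received RNase I in the same buffer and reached matching digestion. That explanation does not apply, and no salt titration is needed.

Action: Proceed with the usual readthrough analysis.

1. Assign each footprint to its P site, using offsets calibrated on coding reads.
2. For each well-covered gene, divide the read density between the annotated stop and the next in-frame stop by the coding density, excluding the stop codon peaks.
3. Compare this ratio between treated and vehicle replicates.
4. Confirm that the extra reads keep the coding frame and drop after the next in-frame stop.

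If the increase is reproducible and passes both checks, report drug-induced readthrough.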